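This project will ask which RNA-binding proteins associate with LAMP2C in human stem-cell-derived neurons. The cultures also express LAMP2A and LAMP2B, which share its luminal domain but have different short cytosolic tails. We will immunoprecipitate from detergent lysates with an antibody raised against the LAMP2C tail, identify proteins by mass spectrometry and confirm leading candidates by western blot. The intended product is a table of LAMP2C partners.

Enrichment over IgG will nominate candidates, but cannot show which isoform carried them. The LAMP2B tail antibody ab18529 also precipitates LAMP2A, which presumably accounts for the faint CD63 and Alix in its eluates. Our LAMP2C reagent could have a similar weakness, so its capture will be checked before any partner is named.

Equal aliquots of neuronal lysate will receive anti-LAMP2C, anti-LAMP2A, anti-LAMP2B or matched IgG. Input and eluates will be probed for the candidates and separately for LAMP2A and LAMP2B, using detection antibodies validated for each isoform. Pan-LAMP2 staining and peptides from the shared domain cannot distinguish them.

If either isoform exceeds IgG background in the anti-LAMP2C eluate, we will classify that capture as mixed. Our initial attempt to resolve it will use neurons lacking only the unwanted isoform, after verifying that LAMP2C and the candidates remain in the input. Proteins still recovered above background do not need the missing isoform.

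Until then, hits shared with that isoform's pulldown will enter the table as unassigned, alongside the isoforms our antibody recovers.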